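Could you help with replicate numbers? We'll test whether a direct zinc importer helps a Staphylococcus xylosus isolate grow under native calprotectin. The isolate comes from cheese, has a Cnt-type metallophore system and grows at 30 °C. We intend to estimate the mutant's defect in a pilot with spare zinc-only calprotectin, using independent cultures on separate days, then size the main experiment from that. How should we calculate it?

Pseudoreplication would normally be my first question, but independent cultures on separate days answer it. However, you are borrowing an effect size from a reagent with one function missing. Substances which that function normally sequesters can change the effect itself, so the estimate may not transfer.

In S. aureus, zinc-only calprotectin can give an importer mutant a defect that native protein doesn't, probably because spare manganese or iron hampers the metallophore. Your isolate may behave similarly. If so, the pilot would promise a large difference, and you'd plan too few replicates or chase an effect that isn't there.

The variant supplies different metal conditions, so don't treat its estimate as conservative. Pilot with wild-type protein, across doses from no inhibition to strong inhibition of the parent. Each day, calculate 1 − R(mutant)/R(parent), where R is blank-corrected treated over untreated density. Set replicate numbers from that quantity's day-to-day variation and the smallest defect you'd care about. Running the spare variant alongside would show whether the proteins disagree in your species, but keep its values out of the calculation.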